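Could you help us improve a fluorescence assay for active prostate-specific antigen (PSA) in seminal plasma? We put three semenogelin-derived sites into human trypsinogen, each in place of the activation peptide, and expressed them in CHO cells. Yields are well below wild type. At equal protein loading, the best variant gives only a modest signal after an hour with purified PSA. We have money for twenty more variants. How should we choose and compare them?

Spend the money on rebuilding your three variants first. Removing the activation peptide took away trypsinogen's acidic enterokinase segment. Without it, you can expect poorer expression and may lose roughly three quarters of the activity after activation. Equal loading cannot correct for protein that is less activatable, so twenty more substitutions could all look mediocre.

First, retain the whole native propeptide after the signal peptide, and insert each PSA site between it and mature trypsin. Leave no spacer after the cleaved bond, because trypsin needs its exact N-terminus. PSA will then remove the entire upstream region in one cut. Attach your tag to the C-terminus.

Second, produce each rebuilt variant alongside its existing counterpart. Keep one column for yield and another for activity per milligram. If both recover, the scaffold was holding that site back. Rank the sites, and any later candidates, with the propeptide present.

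Third, sample reactions with and without PSA through the day and overnight. Trypsin activation may take around four hours to level off, so your reading is probably early. Do not assume self-digestion explains a weak signal, as activated trypsin prepared in 1 mM calcium can stay active for weeks.

Fourth, titrate substrate at the plateau and calculate activated Vmax divided by untreated Vmax. A window on the order of a hundred is realistic, with a similar Km in both conditions.

Fifth, use an immunoblot to see that the propeptide has gone, and N-terminal sequencing to establish that the intended bond was cut.

Finally, test the other proteases in seminal plasma. The design cannot be used wherever enterokinase occurs, since it may activate the zymogen even more strongly than PSA does. Serum inhibitors can also prevent PSA activation.

Experience with this arrangement covers few constructs, and the yield gain is unquantified, so let your matched pairs guide the next order.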